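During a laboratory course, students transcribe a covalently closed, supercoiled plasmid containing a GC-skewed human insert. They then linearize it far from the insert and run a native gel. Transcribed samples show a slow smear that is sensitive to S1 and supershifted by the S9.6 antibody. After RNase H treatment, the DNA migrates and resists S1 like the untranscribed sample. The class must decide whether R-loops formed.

**1. When can RNase H make R-loop DNA more vulnerable to S1?**

This can happen when the R-loop starts at a nick in the nontemplate strand. The loose end allows the displaced strand to peel away and pair with itself. Digesting the RNA then uncovers a template gap, which S1 cuts to give a fragment ending at the nick and a downstream smear.

**2. Does that apply to these samples?**

No, because the plasmid was covalently closed during transcription, and the later cut lies far from the insert. The displaced strand remains continuous and anchored in duplex at both ends of the loop. It should pair with the template again as the RNA is removed.

**3. How should the class complete the analysis?**

They should use the standard RNase H control, comparing S1 digestion after RNase H with digestion after a mock treatment, and confirm that the supershift also disappears. A transcription-dependent structure that binds S9.6 and loses its S1 sensitivity upon RNA removal is good evidence of R-loops. No search for transient gaps is needed.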